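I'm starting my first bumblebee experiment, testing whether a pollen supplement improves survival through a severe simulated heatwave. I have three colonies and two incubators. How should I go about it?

I'd split each colony across all treatments, after piloting the heatwave on unsupplemented workers.

1. Try 36, 38 and 40 °C for six hours daily over three days, adjusting until about half die, so a benefit can show.
2. House workers in ventilated boxes of five nestmates, handling them under red light. Aim for eight boxes per colony.
3. Feed half standard pollen and half supplemented pollen for a week, at 26 °C and 60% humidity, with unlimited 50% sucrose.
4. Heat half of each diet group, leaving the rest at 26 °C. Log temperature inside a box and check that feeders neither leak nor dry out.
5. Record deaths daily until a week afterwards, and measure body size.

Repeat with the incubators swapped, and analyze boxes as replicates, blocking by colony and run.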